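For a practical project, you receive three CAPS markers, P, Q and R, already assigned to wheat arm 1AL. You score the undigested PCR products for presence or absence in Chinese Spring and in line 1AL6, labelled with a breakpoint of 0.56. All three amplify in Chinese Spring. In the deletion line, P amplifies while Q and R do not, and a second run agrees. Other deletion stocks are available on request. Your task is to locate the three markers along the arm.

**Question 1. Does P lie closer to the centromere than Q and R?**

You cannot tell. PCR samples the entire genome, whereas the label describes one chromosome's length, and 1AL6 retains some markers from the 0.61–1.00 bin. P is "1AL, bin unresolved". Q and R are probably distal, but could be far apart.

**Question 2. Which stocks would locate P, and how?**

Request 1AL1 (0.17) and 1AL3 (0.61). If both amplify, P lies between the centromere and 0.17. If only 1AL3 does, it lies in 0.17–0.61. If neither does, it lies in 0.61–1.00. Linkage or synteny should broadly concur.

**Question 3. How would you decide whether a breakpoint deserves trust?**

Score several dispersed distal markers across the lines, ranked by remaining arm length. Losses must nest, so nothing absent from 1AL3 should appear in 1AL6. When a line reproducibly contradicts this for several markers, discard its boundary and examine its records. Check your own material, because evidence on 1AL6 is scant, its mechanism is unconfirmed, and seed lots might differ.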